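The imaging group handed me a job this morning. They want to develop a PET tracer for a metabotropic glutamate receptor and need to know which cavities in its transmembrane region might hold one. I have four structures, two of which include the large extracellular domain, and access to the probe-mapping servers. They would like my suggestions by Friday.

A tracer needs high affinity, so I am tempted to insist on FTMap's 16 clusters. But that benchmark belongs to soluble proteins, and GPCR modulators can bind tightly at hot spots with just 7 to 13. I need within-structure ranks.

I'll extract the seven-helix domains, restore missing side chains, and run FTMap and FTSite on all four. One top-three finish in either program keeps a pocket alive. I'll also rerank after adding together spots in the same cavity with centers within about 5 Å, though that step is weakly supported. Ligand and lipid overlays will tell me what already occupies each site. Counts will only set priorities.

This is class C, where deep pockets can fall a few places below third. I'll therefore map relatives with their modulators deleted first, look for hot spots within 5 Å of those ligands, and loosen my rank limit if necessary.

On Friday I can offer possibilities, with no promise of tracer-level affinity and no verdict on the lipid-exposed surface.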